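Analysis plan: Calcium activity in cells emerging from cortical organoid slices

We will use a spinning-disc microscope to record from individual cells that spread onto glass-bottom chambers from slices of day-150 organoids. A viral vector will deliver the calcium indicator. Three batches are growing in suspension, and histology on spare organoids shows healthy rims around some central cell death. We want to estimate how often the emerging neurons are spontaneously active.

Recording depends on attachment, so sectioning and plating will share one session. Cutting first and labelling the floating slices for several days would risk losing them, because slices held in suspension can fail to adhere to coated glass. We will instead add the vector to intact organoids 48 hours before cutting, which labels cells near the rim.

About five days before imaging, we will cut 200–250 µm sections, incubate them for 1–3 hours, and transfer them to chambers coated with poly-D-lysine followed by laminin and collagen IV. Both cutting and plating times will be logged.

Central necrosis will prompt neither earlier sectioning nor exclusion. The core tends to detach, and the remaining annulus can adhere and produce outgrowth. Any slice with a healthy rim is therefore eligible.

Attachment will be scored at the two-day medium change, and losses will trigger a review of the logged interval before any coating change. Staining after imaging will separate neurons from astrocytes.

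Support for this timing is qualitative. Any longer interval must first be checked against same-day plating within one batch.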